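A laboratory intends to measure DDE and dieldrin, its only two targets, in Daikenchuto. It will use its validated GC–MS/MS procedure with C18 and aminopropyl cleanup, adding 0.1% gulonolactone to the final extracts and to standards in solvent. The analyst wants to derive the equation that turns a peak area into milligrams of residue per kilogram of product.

Start with the standards. A concentration c gives an area A = a + bc, where a is the intercept and b is the slope in solvent.

A sample of mass m with residue content w supplies an amount wm. If preparation retains a fraction R in an effective final volume V, the vial concentration is Rwm/V. Let f be the response in extract relative to solvent. Then A = a + bfRwm/V, so solvent calibration reports fR times the true content.

That calculation fails when fR is far from one. For paraoxon-methyl and fenchlorphos oxon in this very procedure, f is about one half, and a different, verified calibration is needed.

The targets here, however, are DDE and dieldrin. These stable organochlorines have small matrix effects and small preparation losses in this method, so both factors are close to one. The equation reduces to w = (A − a)V/(bm). With concentrations in micrograms per milliliter, V in milliliters and m in grams, w is in milligrams per kilogram.

Use the protected solvent standards and report with routine quality controls.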